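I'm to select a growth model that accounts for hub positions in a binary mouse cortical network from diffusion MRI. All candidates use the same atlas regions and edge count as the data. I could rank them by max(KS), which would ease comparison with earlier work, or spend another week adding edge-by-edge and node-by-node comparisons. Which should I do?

Atlas mismatch would be most people's concern, but our regions are identical throughout. The first option, though, judges an anatomical claim with the anatomical labels stripped off. Once labels are gone, very different arrangements can look alike, and only mistakes that alter the statistics count.

I could therefore pick a model for its realistic local clustering and discard one that better places the long projections and hubs.

Human connectomes have this problem: length-matched changes to short edges move max(KS) more, probably through lost triangles, while changes to long edges move hubs more. A good score mostly reflects nearby wiring. I can only suspect the same of mice, but that justifies the week.

I'll check by rewiring our network with length-matched replacements, shortest first, longest first and randomly, about 30 runs each. If the bias carries over, longest-first should harm degree correlation more and the score less. Either way, each candidate gets a degree rank correlation, plus recovery and false-edge fractions in length bands scaled to the mouse.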